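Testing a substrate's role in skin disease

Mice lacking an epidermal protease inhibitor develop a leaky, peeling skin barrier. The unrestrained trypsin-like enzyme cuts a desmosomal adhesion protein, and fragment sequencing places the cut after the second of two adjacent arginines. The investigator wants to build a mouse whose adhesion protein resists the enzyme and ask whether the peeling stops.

Substitute glutamine for the second arginine, the P1 residue, and preserve the first unless skin blots still show substantial cutting. One change can prevent most cleavage. A precautionary second change risks disabling adhesion and causing peeling itself, even when the protein is abundant, correctly located and dimeric.

Before testing rescue, assess survival, histology and water loss in inhibitor-sufficient homozygotes alongside wild types and both knockouts. Resemblance to the adhesion-protein knockout disqualifies the allele. Resemblance to the protease knockout suggests that normal cleavage is needed. Because support comes from one protein, even the single substitution needs this check.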